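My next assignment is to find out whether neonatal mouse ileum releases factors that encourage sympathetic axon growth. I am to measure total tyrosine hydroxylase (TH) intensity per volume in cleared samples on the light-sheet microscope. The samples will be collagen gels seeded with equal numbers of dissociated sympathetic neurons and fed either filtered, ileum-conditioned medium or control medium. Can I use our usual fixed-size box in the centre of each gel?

When would a plain box be a poor choice? It would be if I were placing it over cleared ileum from a mouse pup. There, part of the external wall can be gone, taking the myenteric plexus along, with little outward sign, and the mesenteric axon bundles light up strongly. That knowledge comes from viewing stacks and reconstructions, and it is reason enough to select the anatomy by hand when gut wall is being measured.

Here the ileum only supplies the medium, which is filtered before it reaches the cultures. What goes under the objective is collagen containing dissociated neurons. A gel has no layered wall with a plexus inside it, and no mesentery bringing in nerves from elsewhere. Any axons in my box grow from the cells we seed, so even those that run together are part of the growth I want to measure.

I will place the standard box in each gel, divide its summed TH signal by its volume, and compare conditioned medium with control.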